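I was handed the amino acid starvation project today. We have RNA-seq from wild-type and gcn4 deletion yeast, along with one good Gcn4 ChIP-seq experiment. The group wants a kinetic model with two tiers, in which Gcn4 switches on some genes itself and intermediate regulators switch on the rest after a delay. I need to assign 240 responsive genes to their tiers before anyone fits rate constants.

If I assign tiers by peaks, I may invent intermediates. ChIP can miss occupied sites: roughly a third for one yeast factor, often near transcription starts. That rate may not transfer, so I'll check how many established Gcn4 targets we recover. Another good ChIP dataset could fill many gaps, though two negatives won't exclude binding. I'll scan every promoter, continuing just past the start site. Responsive genes with proximal motifs but no peaks stay candidate direct targets, modeled both ways, until tested without crosslinking or antibodies, perhaps by UV damage footprinting.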